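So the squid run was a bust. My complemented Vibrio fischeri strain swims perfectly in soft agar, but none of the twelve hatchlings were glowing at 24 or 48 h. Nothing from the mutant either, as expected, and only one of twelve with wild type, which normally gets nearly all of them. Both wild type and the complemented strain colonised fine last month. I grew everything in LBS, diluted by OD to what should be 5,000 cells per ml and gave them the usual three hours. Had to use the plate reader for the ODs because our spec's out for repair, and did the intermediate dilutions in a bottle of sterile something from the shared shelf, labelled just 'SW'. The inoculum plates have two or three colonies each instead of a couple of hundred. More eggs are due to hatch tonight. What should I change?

Fix the inoculum and keep your strains. The plates say the squid got roughly a hundredth of the intended live dose, which explains why wild type failed too.

My main suspect is that 'SW' is sterile water, which would kill V. fischeri by osmotic shock. Tonight, make every dilution in your own filter-sterilised seawater, at the salinity you use for the squid. A drop from the mystery bottle on a refractometer will settle it, as seawater should read about 32 to 35 ppt.

The plate reader is less likely, because its shorter light path usually reads low, so you'd have added too many cells. Still, subtract an LBS blank and check against a neighbour's spec if you can. If the bottle does turn out to be seawater, recheck that conversion and your dilution arithmetic.

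Start fresh cultures now so they're ready for the hatch, and keep to 5,000 cells per ml for three hours. Plate the inoculum on LBS at the start and end of exposure, and include uninoculated animals. Since counts won't be back until tomorrow, add a group at three to five times the dose for each strain if you have spare hatchlings and the OD is still uncertain. At 48 hours, homogenise and plate any dark animals to confirm they're uncolonised. The mutant needs repeating too, since its negative result at that dose tells you nothing.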